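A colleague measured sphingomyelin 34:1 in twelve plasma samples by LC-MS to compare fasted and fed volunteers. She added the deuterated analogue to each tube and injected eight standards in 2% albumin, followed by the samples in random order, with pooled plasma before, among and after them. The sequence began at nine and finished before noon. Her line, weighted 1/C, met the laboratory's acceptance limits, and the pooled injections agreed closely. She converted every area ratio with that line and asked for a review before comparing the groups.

The response of a lipid relative to its deuterated standard can change as a long run proceeds, even when the two co-elute. This has been seen most often for sphingolipids. When injections span several plates or days, an early curve misreads later samples by roughly the current slope divided by the original one. Such work calls for a calibration series with every plate, and for reading each sample from the series closest in time.

This sequence, however, took less than three hours. Every sample was injected close to its standards, so the curve she used is already the local one. The agreement among the pooled injections supports this, and there is no later batch to which an old slope could have been applied.

Her calculation stands. She should keep C = (R − a)/b, where R is the area ratio and a and b are her fitted intercept and slope, and compare the fasted and fed groups as planned. No additional curves or corrections are needed.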